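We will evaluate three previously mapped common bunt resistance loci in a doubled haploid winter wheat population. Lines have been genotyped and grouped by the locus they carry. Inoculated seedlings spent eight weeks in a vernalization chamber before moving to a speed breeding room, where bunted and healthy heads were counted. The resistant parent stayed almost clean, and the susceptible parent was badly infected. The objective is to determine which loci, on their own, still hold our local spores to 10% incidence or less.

The existing counts will be used for preliminary ranking only. After sustained cold and indoor growth, a locus that protects in the field can exceed 10% or show no detectable effect. The parents cannot reveal this, since both sit near the ends of the scale.

For the primary analysis, single-locus lines, noncarriers and parents will receive the same spore lot and be planted outdoors in two autumns, with at least two randomized blocks each year. We will calculate the percentage of bunted heads per plot and average it by locus group and season. Passes will be set aside in any season when the susceptible parent is under 50%.

A locus will be judged insufficient alone only if its group exceeds 10% in both years. Split results will trigger a further field season. A locus that fails solely in the breeding room will be kept for pyramiding and marked as possibly dependent on environment.

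Little is known about which loci are affected, so we will report both settings locus by locus, without rescaling either.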